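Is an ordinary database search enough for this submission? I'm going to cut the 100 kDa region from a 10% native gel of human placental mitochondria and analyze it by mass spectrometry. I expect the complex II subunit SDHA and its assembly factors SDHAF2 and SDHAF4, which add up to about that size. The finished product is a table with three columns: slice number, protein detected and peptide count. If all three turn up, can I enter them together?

Peptides establish that a protein is in a slice, however it got there. Trouble arises when you infer a complex: on 10% native gels, purified human SDHAF4 forms its own ladder and makes SDHA complexes run far above their mass. Findings vary across labs, so binding claims need checking locally with purified standards and co-immunoprecipitation.

Your columns record only detection, so none of that affects your table. Run the usual search with your normal identification thresholds, and enter every protein that passes under that slice number.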